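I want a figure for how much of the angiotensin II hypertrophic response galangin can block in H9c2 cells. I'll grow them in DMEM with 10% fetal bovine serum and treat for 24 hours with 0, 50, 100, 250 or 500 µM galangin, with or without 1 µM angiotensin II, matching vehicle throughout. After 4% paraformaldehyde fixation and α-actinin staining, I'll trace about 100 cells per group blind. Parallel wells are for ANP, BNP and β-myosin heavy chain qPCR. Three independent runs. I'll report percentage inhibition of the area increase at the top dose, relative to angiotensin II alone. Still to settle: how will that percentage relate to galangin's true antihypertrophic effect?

Your area assay comes from work on primary cardiomyocytes, which barely divide and are usually serum-starved. It relies on the same healthy cells being present at the end, so that a smaller area means less growth. The main question is whether that holds at your top dose.

Galangin is a lipophilic flavonol that commonly inhibits growth or kills cultured cells at tens to low hundreds of micromolar. Serum binding gives some protection, and 50 µM may be tolerated, but 500 µM, about 135 µg/mL, is very likely to be toxic and to precipitate. Injured cells retract or detach, and you would trace only the remainder. Little shrinkage is needed to mislead you. If control area is 100 and angiotensin II gives 130, a toxic shrinkage of just 23% returns it to 100 and reads as complete inhibition. Your galangin-only wells will expose this, but subtracting them cannot rescue the figure, because dying cells fail to grow for nonspecific reasons. Lower ANP, BNP and β-myosin heavy chain would not settle it either, since injury also disturbs transcription and reference genes.

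H9c2 cells are also dividing myoblasts, and 10% serum already stimulates their growth. Their area depends on density and cell cycle, and the angiotensin II increment may be small. That small denominator would magnify any shrinkage.

Your percentage at 500 µM will most likely overstate the true antihypertrophic effect, quite possibly exceeding 100%, and will mainly reflect toxicity. I would first test roughly 1 to 50 µM in reduced serum, checking nuclear counts, membrane integrity and crystals under those same conditions. Then report inhibition at the highest soluble dose that leaves viability and baseline area essentially unchanged, comparing the angiotensin II increment with galangin against the increment with vehicle.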